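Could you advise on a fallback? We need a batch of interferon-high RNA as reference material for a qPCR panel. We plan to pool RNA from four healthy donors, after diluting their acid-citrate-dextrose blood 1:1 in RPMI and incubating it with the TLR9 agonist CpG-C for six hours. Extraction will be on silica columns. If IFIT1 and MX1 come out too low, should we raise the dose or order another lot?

Your choice of stimulus rests on a reputation earned in isolated cells, and you will be using it in a more complete mixture. A ligand's effect depends on its chemistry and surroundings as well as its receptor, so moving it can change which genes respond.

CpG-C is an oligonucleotide known for inducing interferon in isolated mononuclear cells (PBMCs), whereas your tubes will hold whole blood. Plasma may interfere with such molecules, though that is unproven. You could discard a good lot and still end up with the wrong reference material.

In this six-hour assay, CpG-C and the TLR8 oligonucleotide ORN-8L can both give mainly IL-1/NF-κB inflammation with no evident interferon signature. The small molecules R837 and R848 do induce that signature, so try R848 next, or R837 if the inflammation that accompanies R848 is unwelcome.

Results differ between laboratories, so check on a small scale first. Titrate your present CpG-C in blood and PBMCs from the same donors, adding R848 and recombinant IFN-α wells to the blood. Compare IFIT1, ISG15, MX1 and RSAD2 with each donor's unstimulated well. If CpG-C induces them only in PBMCs while both blood controls work, keep the lot and make your reference batch with the small molecule.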